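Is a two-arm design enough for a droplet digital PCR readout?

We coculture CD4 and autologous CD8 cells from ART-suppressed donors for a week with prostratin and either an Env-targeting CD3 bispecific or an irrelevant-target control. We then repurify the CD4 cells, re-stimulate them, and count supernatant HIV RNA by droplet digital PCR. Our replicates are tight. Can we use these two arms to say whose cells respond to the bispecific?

Best answer: Add vehicle and prostratin-only arms for every donor. PKC agonist pretreatment can itself lower re-stimulated RNA, possibly leaving your bispecific little to remove. Precise counting cannot fix that.

Divide prostratin-only RNA by vehicle RNA. Before examining the active arm, flag donors whose drop exceeds replicate variation. Then compare active with control, reporting everyone together and by flag. In flagged donors, a null result is inconclusive about killing. Evidence for this masking is thin, so use the flags for interpretation and never for exclusion.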